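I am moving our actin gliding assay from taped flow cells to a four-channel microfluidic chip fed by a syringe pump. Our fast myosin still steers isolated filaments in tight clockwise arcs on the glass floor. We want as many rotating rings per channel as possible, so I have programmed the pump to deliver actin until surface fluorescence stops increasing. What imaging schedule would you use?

Change the loading program first. Ring yield falls well before fluorescence plateaus, apparently because packed filaments stay trapped in flow-aligned streams, and later imaging recovers only some of the loss.

Stop near 15 filaments/µm², where collective movement is just emerging. Measure this with sparse fluorescent tracers, dividing their number by the area and their fraction of all filaments. Load without ATP, rinse, then pump in ATP and image for 15–20 minutes, counting rings after ten. The best density for your chip is uncertain, so bracket that value across the four channels.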